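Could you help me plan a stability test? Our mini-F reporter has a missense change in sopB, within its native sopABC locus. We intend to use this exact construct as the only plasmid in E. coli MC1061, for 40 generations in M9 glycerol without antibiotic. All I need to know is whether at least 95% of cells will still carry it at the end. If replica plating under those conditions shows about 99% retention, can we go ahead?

Yes, that result would answer your question. A low loss rate misleads when it is taken to mean that a mutant protein is nearly normal. In E. coli mini-F, SopB variants that stimulate the SopA ATPase poorly add little loss at their own locus, but raise it hundreds of times when sopAB is expressed from a separate plasmid at about tenfold the native level. You, however, are asking how well this plasmid is kept, and you will use it exactly as tested. Loss measured with the allele in place is the valid measure of that.

Grow three independent cultures with selection, then dilute them into your antibiotic-free M9 glycerol at your working temperature. Keep them growing by serial dilution for 40 generations. At the start, at intervals and at the end, plate on LB and replica-plate a few hundred colonies onto selective medium. Divide resistant colonies by total colonies to get retention. With about 99% retained at generation 40, your requirement is met, so use the reporter as it is.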